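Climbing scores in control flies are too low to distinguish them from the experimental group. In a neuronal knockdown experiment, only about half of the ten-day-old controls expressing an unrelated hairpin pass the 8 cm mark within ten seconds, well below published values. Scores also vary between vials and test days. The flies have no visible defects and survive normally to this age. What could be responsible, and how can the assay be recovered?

Handling and test conditions are the likeliest cause, given the variation between vials and days. Recent CO2 exposure, a cool room, time of day, inconsistent tapping and damp or static-charged tubes all affect climbing. Next most likely is a slow control genotype, because the driver, genetic background or hairpin can impair movement without affecting survival. Crowded rearing and sticky food come third.

To separate these, test wild-type, driver-only, hairpin-only and your current control flies side by side on three days, using outcrossed heterozygotes for the single transgenes. Rear them at matched, low density, collect groups of ten males with minimal CO2, and give them fresh food every two or three days. Avoid anesthesia for 48 hours before testing.

Test at 23 to 25°C under even lighting, at a fixed time two to four hours after lights-on. Flip the flies into clean, dry tubes, allow 15 minutes to settle, then give three firm taps and film the climb. Run five trials a minute apart. Aim for eight to ten vials per genotype, scored blind, with each vial's mean as one replicate. Holding all genotypes in one rack is especially helpful, because they then get the same tap.

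Healthy young wild-type flies should usually reach about 80% or better. If they remain poor, check the room and food, and try another lab's good stock in your setup. If driver-only flies are slow, backcross the driver for five or six generations or change it, for example from elav-GAL4 to nSyb-GAL4. Slow hairpin-only flies point to that stock's background or insertion. If only the flies expressing the hairpin are slow, substitute a luciferase or mCherry hairpin matched for library and landing site. Flies kept at 29°C age faster, so test those at five days.

If controls end up consistent but still slow, measure height climbed or speed from the videos, which is more sensitive than a pass mark.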